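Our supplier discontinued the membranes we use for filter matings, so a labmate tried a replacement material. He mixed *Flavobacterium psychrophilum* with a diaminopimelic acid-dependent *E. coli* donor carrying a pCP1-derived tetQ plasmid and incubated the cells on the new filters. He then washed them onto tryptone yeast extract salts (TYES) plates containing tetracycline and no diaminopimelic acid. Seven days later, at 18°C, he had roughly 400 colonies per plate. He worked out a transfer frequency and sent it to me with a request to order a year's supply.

The customary calculation divides colonies by recipients, which assumes that only cells with the plasmid can grow. On tetracycline-TYES, this species can produce hundreds of colonies by the sixth or seventh day even when the donor has no plasmid to give. A membrane that prevented transfer entirely could have produced his plates. Leaving out diaminopimelic acid stops only the donor, whereas the background consists of recipients.

I would hold the order and proceed as follows.

1. Change the selection first, as this matters most. Substitute aac(6′)-aph(2″) for the tetQ coding sequence, leaving the expression signals intact, and pour TYES with 10 µg/mL gentamicin.
2. On the new membranes, run one mating with this vector and another with the same donor strain carrying no plasmid. Use equal cell numbers, one batch of plates and the same incubation. Plate dilutions without antibiotic or diaminopimelic acid to count viable recipients.
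3. Read the plates each day. Transconjugants generally take 3–4 days, occasionally five, and the control should have no colonies. Pick candidates while it is still clear. If the two matings look alike, the membrane cannot yet be judged.
4. Restreak a random set on selective agar beside the parent, then extract the plasmid. PCR straight from the first plate could pick up residual donor DNA.
5. Calculate the frequency as (colonies × fraction confirmed) / (fraction plated × total viable recipients).

He can screen his existing plates meanwhile, though he may find nothing. No positives among n random colonies would only put the true fraction below about 3/n with 95% confidence, or about 10% for 30 colonies.

The case for gentamicin comes from one strain on one medium, and it concerns cleaner selection, with no claim of better transfer. Why tetracycline leaks is unknown. If his own tetracycline control stays clear and his colonies yield plasmid, he can keep tetQ.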